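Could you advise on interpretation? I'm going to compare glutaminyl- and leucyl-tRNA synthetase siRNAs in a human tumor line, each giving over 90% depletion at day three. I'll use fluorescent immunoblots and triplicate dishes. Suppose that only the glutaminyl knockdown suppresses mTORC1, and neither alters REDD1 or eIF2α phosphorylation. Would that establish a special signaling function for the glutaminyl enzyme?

Your argument needs two cultures that look alike at one moment to be working at the same speed. But when things enter and leave a pool more slowly, its size may never change. Cells treated with an inhibitor of the enzyme p97 illustrate this: the share in each cell-cycle phase looks normal although they are hardly progressing.

REDD1 is such a pool, filled by translation and emptied by proteolysis, and eIF2α phosphorylation covers only one way of restricting the supply. Your knockdowns could differ greatly in translation, and you would attribute the consequences to a special function.

With these very enzymes, glutaminyl depletion can reduce synthesis by roughly 70% while equally deep leucyl depletion spares it, and neither marker tells them apart. Why they fail hasn't been established.

Pulse both knockdowns and a non-targeting control with [³⁵S]methionine/cysteine for two hours in complete medium on day three, and count acid-precipitable label per cell. If only the glutaminyl knockdown lowers it, the leucyl comparison doesn't control for translation. Instead, match the deficit with three days of cycloheximide, refreshed daily, and also with lactimidomycin. If neither suppresses mTORC1, report that general inhibition is an unlikely explanation, though selective loss of a regulator remains possible.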